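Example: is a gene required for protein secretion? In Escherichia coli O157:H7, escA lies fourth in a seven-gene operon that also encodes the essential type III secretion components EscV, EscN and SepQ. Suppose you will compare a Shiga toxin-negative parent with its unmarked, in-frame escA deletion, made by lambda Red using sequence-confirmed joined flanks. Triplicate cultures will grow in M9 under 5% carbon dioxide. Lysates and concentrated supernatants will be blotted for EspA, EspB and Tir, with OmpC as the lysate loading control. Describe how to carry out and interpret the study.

The logic of this study is to separate making a protein from exporting it. A gene required for secretion should, when deleted, leave the substrates detectable in the cells while removing them from the medium.

The main concern is that the deletion could impair neighbouring genes, since loss of EscV, EscN or SepQ would give the same phenotype. However, an unmarked, in-frame deletion introduces neither a cassette nor a premature stop, and sequencing confirms the junction. To mislead, it would have to remove an embedded expression signal, such as the next gene's ribosome-binding site, and substantially reduce that product. This is unlikely if the ends of escA are retained. A secondary mutation that happens to disable secretion is also unlikely. Restoring escA on a low-copy plasmid addresses both possibilities.

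Cell lysis could also put these proteins into the supernatant and mask a defect. It would have to be substantial to mimic active secretion, which is improbable in healthy, growing cultures. Probing supernatants for a cytoplasmic protein such as DnaK checks this better than OmpC, which can be shed in vesicles.

To carry out the study, grow the parent, mutant and complemented strain in triplicate at 37 °C in M9 under 5% carbon dioxide, and harvest at matched densities. Pellet and lyse the cells, filter the supernatants through low-binding membranes, and concentrate them identically, for example with trichloroacetic acid. Load equal culture equivalents and blot for EspA, EspB and Tir, with OmpC confirming lysate loading. If all three appear in the parent's supernatant but are missing from the mutant's, while remaining in its lysate, EscA is required for their secretion, and rescue confirms the assignment. Unchanged supernatants mean that it is dispensable under these conditions, whereas loss from both fractions points to an effect on expression or stability.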